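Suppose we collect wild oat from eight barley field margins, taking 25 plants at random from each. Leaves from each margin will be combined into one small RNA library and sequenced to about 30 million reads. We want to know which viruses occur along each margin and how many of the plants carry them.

Entering zero for every library without viral contigs would make some heavily infected margins look clean.

Consider what is measured. The wanted quantity is k positive plants out of 25, but the library counts small RNA molecules. Converting one to the other requires a steady number of reads per positive plant. No such constant exists: pools of one grass with similar k can differ a thousandfold in viral reads, and a mostly positive pool can give no contigs.

It follows that a strong library sets no detection limit for another, and that an empty one leaves k undetermined. Even at this depth, sequencing can miss over half of what RT-PCR detects.

So k needs its own measurement. Extract plants separately before pooling and save tissue. List candidate viruses from all eight libraries, then test every pool for each by RT-PCR, with a positive control and an extraction blank. Sequence the products, since host sequence can give the expected band. In every RT-PCR-positive pool, test all 25 plants and report k/25 with a binomial interval.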